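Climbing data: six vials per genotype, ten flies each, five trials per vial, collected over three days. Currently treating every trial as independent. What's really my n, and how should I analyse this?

Your n is six vials per genotype. The five trials are repeated measurements of the same flies, and flies tested together share a vial's conditions, so counting 30 independent observations makes your p-values too small.

Average the five trials to get one score per vial, such as the proportion passing the line. Then fit a linear model with genotype and day as factors, using Dunnett's test for comparisons with one control or Tukey's for all pairs. That assumes different vials were tested on each day. If the same vials were retested, average across days too and use Welch's t-test or ANOVA. If each genotype was tested on its own day, genotype and day cannot be separated, and you need to repeat them side by side.

If many scores are near 0 or 100%, a binomial mixed model on the counts is better, with genotype, day and trial number as fixed effects and vial as a random effect.

Plot the six vial means and report the difference with its 95% confidence interval. Should you need more power, add vials from independent crosses, since extra trials buy very little.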